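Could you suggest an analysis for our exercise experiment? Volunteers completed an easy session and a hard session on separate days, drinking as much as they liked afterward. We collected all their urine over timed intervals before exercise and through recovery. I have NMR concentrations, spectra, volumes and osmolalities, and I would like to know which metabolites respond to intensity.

Screen the raw concentrations before dividing by osmolality. If hard exercise prompts more drinking, anything that fails to dilute will appear to respond to intensity. A constant reading rises fourfold when its divisor falls from 800 to 200 mOsm/kg.

Start with the most dilute samples and inspect their peak assignments and fits, since software can fit noise. Count values below the quantification limit for every session and time. Drop broadly unreliable metabolites, or keep only comparisons where they are measurable. Flag occasional low readings and treat nondetects as censored, never as a constant.

Next, plot log concentration against log osmolality, pooled and within each session and time. Slopes near one support division. Set aside metabolites with narrow ranges and slopes near zero, recording why. No cutoff has been validated, so weigh slope uncertainty and assay precision.

For the rest, model the logarithm of concentration (µmol/L) divided by osmolality (mOsm/kg). Finally, multiply concentration by volume and compare matching intervals between sessions, because normalized differences may not hold as excreted amounts.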